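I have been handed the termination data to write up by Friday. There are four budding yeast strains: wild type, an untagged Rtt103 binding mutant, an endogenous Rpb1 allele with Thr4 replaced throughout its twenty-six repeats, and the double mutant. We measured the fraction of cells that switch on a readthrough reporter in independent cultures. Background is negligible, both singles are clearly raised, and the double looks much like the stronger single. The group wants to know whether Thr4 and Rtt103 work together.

Data like these arise when two mutations break the same connection, so that once either side is gone, losing the other adds little. I should make sure that two changes are all I am dealing with. If the substitutions sat on a shortened tail, length would be a third mutation, and it could alter the interaction while looking harmless alone. Our allele has twenty-six repeats, the normal number for budding yeast. That concern does not arise, and I can use the four strains as they are.

I will take the single-mutant fractions, a and b, and calculate a + b − ab for independence and max(a, b) for epistasis. Then I will compare the double with both, carrying through the uncertainty across cultures. If the fractions are small, the predictions may be too close to separate, and I will say so.

If the double matches the stronger single and lies clearly below independence, I will report epistasis. Together with binding evidence, that supports Thr4 and Rtt103 acting in one pathway.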